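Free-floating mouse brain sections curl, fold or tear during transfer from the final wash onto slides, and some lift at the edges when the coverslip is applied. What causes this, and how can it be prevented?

The usual cause is handling sections out of liquid, where surface tension folds them. Float them in a dish of PBS, submerge a charged or gelatin-coated slide at an angle, and guide each on with a soft brush. Raise the slide slowly and wick away the liquid. A trace of Triton, about 0.05%, helps them flatten. Refloat folded sections, as dragging tears them.

Edges lift when sections haven't adhered. Dry them flat for 20 to 30 minutes for fluorescence, or overnight before dehydrating DAB sections. Dip briefly in water to remove salt, drain, and lower the coverslip slowly onto plenty of mountant.

If sections are already fragile or curled in the wells, suspect fixation or cutting. Postfix future brains overnight in 4% PFA, let them sink in sucrose, and cut at 40 µm with a fresh blade.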